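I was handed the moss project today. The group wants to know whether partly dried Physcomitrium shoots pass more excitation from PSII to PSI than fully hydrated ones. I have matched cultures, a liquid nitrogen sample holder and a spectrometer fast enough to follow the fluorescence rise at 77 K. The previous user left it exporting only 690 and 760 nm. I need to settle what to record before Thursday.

I cannot assume 760 nm is pure PSI. In leaves, PSII's tail outlives the PSI band, mimicking spillover increasingly beyond about 750 nm. Moss may differ, so I need each treatment's own minimum.

I'll record Fm and R = Fv/Fm at 690 nm and across 730–780 nm, then detect where R bottoms out. For the PSII share still present, γ = (a + bλ)/Fm(λ), I'll fit the far-red points to R = γR690 + (1 − γ)RI, leaving a, b and RI free. If that captures the dip, I'll compare spillover as (R/R690 − γ)/(1 − γ).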